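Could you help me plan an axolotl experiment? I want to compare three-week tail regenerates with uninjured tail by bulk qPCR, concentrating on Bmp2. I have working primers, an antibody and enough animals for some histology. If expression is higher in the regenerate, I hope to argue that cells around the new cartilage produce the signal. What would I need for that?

You need to locate the source, and your candidates include nucleated red cells. In adult newts, these carry BMP2 protein and cluster in forelimb blastema vessels. Newtic1, a gene enriched in that tissue, marks them instead of resident cells. The link to enrichment isn't established for Bmp2 or axolotl tails, and different groups get different answers, so test it directly.

Run your primers on whole blood, then on purified erythrocytes if it amplifies. Even if it doesn't, stain three-week sections, identifying vessel walls and red cells to see whether the signal is intravascular. A nuclear counterstain cannot make that distinction. BMP2 is secreted, so consider trying Bmp2 and globin in situ probes together, looking for whether the transcript is concentrated in red cells or around the cartilage.

Why does Newtic1 rise in the first place? The buildup of erythrocytes may explain it, though they might also turn the gene on near the wound. Your plan is the same either way. Present any increase as belonging to the whole regenerate, mention erythrocytes as candidates, and save the cartilage claim until you have localized it.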